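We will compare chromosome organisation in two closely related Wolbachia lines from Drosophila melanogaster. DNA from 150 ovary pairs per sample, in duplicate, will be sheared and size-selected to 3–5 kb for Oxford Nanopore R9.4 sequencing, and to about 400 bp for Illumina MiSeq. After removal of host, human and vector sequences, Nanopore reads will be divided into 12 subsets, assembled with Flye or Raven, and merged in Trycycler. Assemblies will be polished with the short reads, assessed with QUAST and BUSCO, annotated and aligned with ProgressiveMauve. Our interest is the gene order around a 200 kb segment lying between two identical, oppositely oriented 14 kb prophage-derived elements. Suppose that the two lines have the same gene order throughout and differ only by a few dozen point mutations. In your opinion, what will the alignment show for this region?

I start with what would establish this segment's orientation. Because the flanking elements are identical and inverted, flipping the 200 kb between them leaves every local junction sequence unchanged. To distinguish the arrangements, I need a molecule running from unique sequence outside an element, through all 14 kb, into unique sequence inside the segment.

Shearing and size selection do more here than prepare a convenient library, because they remove exactly those molecules. Nanopore reads of 3–5 kb fall short by about threefold, and the 400 bp Illumina fragments add no linkage. A rare long fragment might survive selection, but I wouldn't count on enough to guide the assemblies. Both orientations will fit essentially all the data equally well, whatever the depth.

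Would the later steps rescue this? The 12 subsets share the same limitation, so Flye and Raven must either break at the repeats or choose a path without evidence. Trycycler may then reject the conflicting contigs or retain an arbitrary majority. Polishing corrects bases, BUSCO finds the same genes either way, and ordinary QUAST statistics cannot validate the orientation. I also considered whether host filtering could discard Wolbachia reads through matches to integrated sequence, but that would require such sequence in the reference and is much less likely to matter than the read length.

I therefore expect the region to be unresolved, even though the true gene orders match. The assemblies may break at the elements. If they close, ProgressiveMauve could show either collinearity or a clean, false 200 kb inversion bounded by the repeats, and duplicates may disagree. Neither result would establish the real order. I would sequence gently extracted, unsheared DNA, aiming for reads above 20–30 kb, and require several spanning each element with unique sequence on both sides. Those should show the two lines to be collinear.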